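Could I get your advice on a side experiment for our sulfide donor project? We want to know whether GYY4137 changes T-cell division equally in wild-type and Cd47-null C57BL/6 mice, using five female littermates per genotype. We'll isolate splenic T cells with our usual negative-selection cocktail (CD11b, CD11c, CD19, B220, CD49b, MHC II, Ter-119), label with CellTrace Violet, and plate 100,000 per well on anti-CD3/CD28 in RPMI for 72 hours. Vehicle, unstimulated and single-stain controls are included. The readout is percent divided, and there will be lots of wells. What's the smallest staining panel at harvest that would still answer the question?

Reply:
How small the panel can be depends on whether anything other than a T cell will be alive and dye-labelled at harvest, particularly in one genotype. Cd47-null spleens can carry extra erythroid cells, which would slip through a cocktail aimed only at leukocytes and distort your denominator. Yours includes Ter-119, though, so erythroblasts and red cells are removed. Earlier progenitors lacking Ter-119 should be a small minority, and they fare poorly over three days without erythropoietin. Is there another escapee that would thrive instead? Activated T cells supply IL-2, which NK cells can use, and your cocktail has no NK1.1 antibody. It depends on CD49b, CD11b and B220, all of which young NK cells may lack. Any that remain would take up CellTrace and could dilute it just as T cells do, and a viability dye would not tell them apart.

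That is as far as deduction goes, and the link to genotype rests on limited experimental findings. Immature NK cells tend to be more numerous in Cd47-null preparations, and they divide more there during anti-CD3/CD28 stimulation. How far this shifts percent divided is unsettled, but vehicle wells won't correct it if the donor affects the two lineages differently.

Stain each fresh isolate once for CD3, CD4, CD8 and NK1.1, which will reveal the carryover in just ten tubes. At harvest I would use CellTrace Violet, a dead-cell stain, CD4 and CD8 on one fluorochrome, and NK1.1 on another. Compare each mouse's change from vehicle within the live, CD4/CD8-positive, NK1.1-negative gate.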